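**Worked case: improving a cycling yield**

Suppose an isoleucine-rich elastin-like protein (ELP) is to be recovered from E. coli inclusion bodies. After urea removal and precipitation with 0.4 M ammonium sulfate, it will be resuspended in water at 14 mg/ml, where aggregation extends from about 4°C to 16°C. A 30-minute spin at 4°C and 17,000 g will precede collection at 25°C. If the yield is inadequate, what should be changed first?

Begin by comparing the operating temperature with the whole range over which the material changes state. Here the purification step sits at the foot of that range. A partly aggregated substance has no fixed division into soluble and insoluble portions during centrifugation. The longer the run, the more is removed, probably because additional aggregates have time to sediment, and possibly because the sample warms.

In this procedure the sediment is waste, so the extra minutes cost ELP. A low yield might suggest that the protein is too hydrophobic to cycle without a denaturant, although most of it remains in the cold supernatant. As provisional figures, drawn from one construct, allow for losing a third at 30 minutes and a little under a fifth at 2.

The first change is therefore a shorter cold spin. Restoring urea creates a new problem, as 4 M can suppress the transition to at least 50°C. Centrifuge aliquots for 2, 5, 10, 20 and 30 minutes, and estimate loss as pellet ELP over total ELP from volume-corrected gel bands. Select the earliest time giving acceptable purity. Hold that supernatant at room temperature for 30 minutes, then collect the product for 20 minutes at 25°C.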